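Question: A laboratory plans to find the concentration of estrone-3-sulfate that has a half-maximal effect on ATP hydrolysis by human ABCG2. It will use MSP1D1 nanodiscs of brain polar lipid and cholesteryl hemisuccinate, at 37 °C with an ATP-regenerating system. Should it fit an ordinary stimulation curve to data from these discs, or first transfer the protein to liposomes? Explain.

Model answer: ATP depletion can be dismissed because ATP is regenerated. A subtler issue is assuming stimulation in an enzyme whose unloaded turnover is already rapid, since any substrate with a slower loaded cycle will bring the rate down. Thus topotecan, which stimulates ABCG2 in liposomes, depresses it in these discs, probably by slowing closure. A rising curve would misdescribe that drug.

The necessary slower cycle is missing here. The only substrate is estrone-3-sulfate, with which ABCG2 turns over faster than it does empty, even in these nanodiscs. Their high basal rate is not a ceiling, so nothing calls for a change of membrane. The laboratory should keep the discs, titrate from zero to a plateau, fit a baseline plus a rising saturable term, and report the midpoint for that preparation.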